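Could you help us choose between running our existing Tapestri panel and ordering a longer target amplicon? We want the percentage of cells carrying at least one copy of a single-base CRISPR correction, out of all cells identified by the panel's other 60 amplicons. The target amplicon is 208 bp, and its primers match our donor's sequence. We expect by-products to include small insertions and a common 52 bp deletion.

An inherited variant under a primer is the usual fear, but your donor's sequence excludes that.

You are also estimating a share from a mixture of amplified templates, where anything recovered poorly reads low and can inflate the rest. In short droplet amplicons, deletions exceeding about 40 bp can go undercounted despite intact primer sites, perhaps because their products are so small. Your 52 bp deletion may well be affected, which would distort total editing and zygosity.

To change your answer, however, that loss must remove either corrected cells or cells from the total. The corrected allele is full length, and its carrier qualifies whether or not the other allele is seen. A cell with two missed deletions still enters the total through the other amplicons. Run the existing panel, and divide the carriers by all identified cells as planned.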